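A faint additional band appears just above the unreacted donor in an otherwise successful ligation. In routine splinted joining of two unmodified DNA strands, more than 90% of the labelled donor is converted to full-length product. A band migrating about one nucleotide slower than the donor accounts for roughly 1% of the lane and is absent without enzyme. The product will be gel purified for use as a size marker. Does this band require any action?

No, you can go ahead with the purification. The band is almost certainly adenylated donor, the normal intermediate in which ligase has attached AMP to the 5′ phosphate. That explains both its enzyme dependence and its migration about one nucleotide slower. A little often escapes sealing, and 1% alongside more than 90% product is a healthy reaction.

It runs beside the donor, so cutting the full-length band from a denaturing gel will remove it. Just choose a gel percentage that also separates the product from the splint, which is invisible if you image only the label.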